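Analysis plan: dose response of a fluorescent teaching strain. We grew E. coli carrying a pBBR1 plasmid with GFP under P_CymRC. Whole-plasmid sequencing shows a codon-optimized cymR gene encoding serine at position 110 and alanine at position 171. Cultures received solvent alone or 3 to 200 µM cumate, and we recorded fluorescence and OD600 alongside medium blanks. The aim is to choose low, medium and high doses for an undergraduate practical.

Extra leak and a compressed titration range are concerns on pBBR1 when CymR carries the evolved substitutions S110G and A171V. Our repressor already has both wild-type residues, so we will analyze the construct as built.

For each well, we will calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600) and plot it against cumate concentration. We will report basal output, maximum output and graded range separately, extending the doses if output is still rising. The practical will use three doses giving well-separated outputs along that curve.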